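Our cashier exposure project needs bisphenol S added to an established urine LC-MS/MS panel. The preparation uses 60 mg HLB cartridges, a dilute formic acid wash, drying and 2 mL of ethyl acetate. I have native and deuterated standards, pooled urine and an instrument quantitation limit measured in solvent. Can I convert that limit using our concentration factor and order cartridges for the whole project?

Hold the order until you have tried a second sorbent chemistry, such as Plexa. An acid wash followed by ethyl acetate can give very poor bisphenol S recovery from HLB even when the rest of a panel behaves, making your converted limit far too optimistic. Support for this is thin, but one batch will settle it for your assay.

1. For each sorbent, prepare urine blanks and six further aliquots. Fortify three before loading and three after elution with every panel compound. Follow deuterated bisphenol S, since your pool probably contains the native form.
2. Divide the mean area of the first set by that of the second to obtain the fraction recovered.
3. Inspect every compound, as switching to Plexa can sacrifice polar neutrals. If neither sorbent suits, test another eluent. Failing that, favor the analytes needing most sensitivity and give poorly recovered ones their own labeled standards.
4. In weak and strong urines, measure the matrix factor as fortified extract area over solvent standard area.

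Divide your converted limit by both fractions, then confirm precision near that concentration.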